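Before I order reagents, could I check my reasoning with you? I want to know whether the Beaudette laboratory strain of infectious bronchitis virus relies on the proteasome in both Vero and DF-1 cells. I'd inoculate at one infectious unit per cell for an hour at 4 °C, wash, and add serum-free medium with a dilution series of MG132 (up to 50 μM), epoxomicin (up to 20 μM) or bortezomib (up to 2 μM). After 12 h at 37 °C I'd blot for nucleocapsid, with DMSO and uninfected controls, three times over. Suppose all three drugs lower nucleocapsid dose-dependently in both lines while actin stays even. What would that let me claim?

Your choice of three drugs does useful work. MG132 also inhibits cathepsins and calpains, and could affect viral cysteine proteases, so alone it would be ambiguous. Epoxomicin is much more selective, and bortezomib has a different chemistry again. For off-target inhibition to explain your result, all three would need to suppress the virus through other targets, which is much less likely than their shared action on the proteasome. Adding them after cold adsorption also excludes an effect on initial attachment.

The other question is whether the cells are simply too sick to make virus. For death to explain a severalfold fall in nucleocapsid, most cells would have to be dead or dying well before harvest, in both lines. Your top doses in serum-free medium will be stressful, but extensive killing by these drugs usually takes longer than 12 hours, and is unlikely across the lower part of the series. Proteasome inhibition can also slow translation in living cells, and actin is too long-lived to reveal that. This could exaggerate the fall, particularly at high doses, so I would give most weight to the lowest effective concentrations and intact monolayers. A viability assay and a short puromycin labelling in parallel uninfected wells would show how much general stress contributes.

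With that pattern, you could reasonably claim that proteasome activity is needed for efficient Beaudette infection, measured as nucleocapsid accumulation, in both Vero and DF-1 cells. You could not yet say that the virus uses the proteasome directly, since the dependence might run through free ubiquitin supply or host translation. Nor would you know which step after attachment is affected, or how far infectious yield falls, which would need timed drug addition and titration. The plan is sound for that first claim, so I would go ahead and order.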